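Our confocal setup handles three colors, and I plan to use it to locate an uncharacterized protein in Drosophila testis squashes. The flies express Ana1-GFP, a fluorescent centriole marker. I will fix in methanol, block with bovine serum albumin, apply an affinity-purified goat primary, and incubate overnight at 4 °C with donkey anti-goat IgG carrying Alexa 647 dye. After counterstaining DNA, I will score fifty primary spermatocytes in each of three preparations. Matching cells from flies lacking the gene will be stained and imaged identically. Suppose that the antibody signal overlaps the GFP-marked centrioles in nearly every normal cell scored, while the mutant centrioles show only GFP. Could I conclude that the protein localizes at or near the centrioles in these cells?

Centrioles in primary spermatocytes are unusually long, around a micrometer or more when mature, while confocal resolution in the far red is roughly 0.3 µm laterally and 0.8 µm axially. We can therefore place a signal on a centriole, although we cannot reliably separate its wall from the material immediately around it. The wording “at or near” allows for that. Chance overlap is hardly a competitor, since a cell 20 µm across holds about 4,000 cubic micrometers and its blurred centrioles occupy only a few. Even dozens of random spots would hit them in only a small minority of 150 cells.

Could GFP itself be appearing in the antibody channel? Its emission peaks near 510 nm, about 160 nm below that of Alexa 647, and it absorbs essentially nothing from the red laser. More decisively, the mutant centrioles still contain GFP and show no far-red signal at the same settings. That also argues against the antibody recognizing the tag.

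The blocking step deserves a thought, because albumin can carry bovine IgG, which anti-goat secondaries often recognize. If a block of a few percent contained 0.1% IgG by weight, we would have tens of micrograms per milliliter, more than a typical secondary concentration. That could add haze or weaken staining. However, it would act equally on both genotypes, so it could not create centriolar signal that disappears with the gene. The same comparison answers the worry that the primary simply sticks to centrosomes.

Methanol can extract soluble protein, which might make the centriolar share look larger than it is in life. But we are making no claim about that share, and rapid precipitation is unlikely to gather a diffuse protein onto the same thousandth of the cell across three preparations.

Yes, with that result we could conclude with high confidence that the protein localizes at or near the centrioles in these primary spermatocytes, and the experiment should go ahead as planned.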